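After sixty minutes in high potassium, a dissected fly brain shows mostly stress genes. I read that its activity genes come up more clearly at ninety, and nobody knows why they lag. The hour is borrowed from faster stimuli, and a borrowed deadline can make a working response look like a failure.

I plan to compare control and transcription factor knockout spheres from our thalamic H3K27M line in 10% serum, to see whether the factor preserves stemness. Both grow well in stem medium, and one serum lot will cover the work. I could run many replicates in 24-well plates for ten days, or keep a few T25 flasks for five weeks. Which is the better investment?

These options set different deadlines, and the shorter would miss any slow responder. If our line is one that regrows spheres in serum, which a control pilot must check, day ten could be my sixty minutes: controls and knockouts would both lie flat, with control regrowth still ahead, and I would underrate the factor however many wells agreed. Unlike the fly problem, mine also involves rarity, so small wells might hold too few resistant cells.

I will take the flasks, at a million cells each, in three independent runs. I will sit out the die-off and count floating spheres at weeks four to five. Spheres and attached cells must then be analysed apart, since attached controls can silence the factor and mimic knockouts.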